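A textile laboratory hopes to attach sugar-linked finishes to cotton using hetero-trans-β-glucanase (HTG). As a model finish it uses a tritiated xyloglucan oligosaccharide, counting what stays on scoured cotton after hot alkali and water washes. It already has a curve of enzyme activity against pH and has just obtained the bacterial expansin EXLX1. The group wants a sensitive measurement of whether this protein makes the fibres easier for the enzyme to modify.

The counts arise when HTG joins cellulose covalently to labelled oligosaccharide, on top of a background B, measured with inactive enzyme. Within the linear range, write:

C(buffer) = B + H(pH)

C(expansin) = B + H(pH) × R(pH)

Here H is unaided incorporation and R is the stimulation factor. Rearranging gives:

R = [C(expansin) − B] / [C(buffer) − B]

H cancels, so the existing activity curve cannot locate the best R. Indeed, at pH 5.5, where H peaks, R is close to 1. Expect R to be highest at 4.5 and moderate at 6–6.8. This dip is unexplained and the evidence is narrow, so measure R on your cotton in triplicate at all four values. Choose the largest reproducible R whose denominator is well clear of background noise.

The derivation also assumes equal amounts of free HTG in both tubes. Any added protein might reduce HTG's immobilisation on cellulose and inflate R. Therefore give every tube 0.33 mg/ml bovine serum albumin, and repeat with more. Stimulation specific to expansin persists even with albumin in roughly thousandfold excess.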